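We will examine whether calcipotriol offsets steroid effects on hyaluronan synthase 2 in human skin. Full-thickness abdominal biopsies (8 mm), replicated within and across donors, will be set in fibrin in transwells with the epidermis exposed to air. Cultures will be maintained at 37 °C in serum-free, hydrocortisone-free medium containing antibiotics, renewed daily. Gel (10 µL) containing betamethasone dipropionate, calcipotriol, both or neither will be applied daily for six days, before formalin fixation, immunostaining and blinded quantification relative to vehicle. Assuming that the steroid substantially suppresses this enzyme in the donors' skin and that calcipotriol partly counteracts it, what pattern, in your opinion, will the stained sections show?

Starting with the gel, 10 µL on about 0.5 cm² of skin is a generous dose. Most of the drug will stay on the surface or in the stratum corneum, and some that enters will be metabolised or pass into the fibrin and medium. Could too little remain? At the usual clinical strength, you apply roughly 5 µg of steroid and 0.5 µg of calcipotriol daily, so even one percent penetration would supply ample drug for receptors that respond at nanomolar concentrations. Skin esterases convert the dipropionate partly to an active monoester, and daily dosing replaces losses. Any gel running over the edge would increase exposure there, so score the centre.

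The drugs then need living cells to change transcription, and excised skin does gradually deteriorate. To erase your comparison, that decline would have to silence the cells or push vehicle staining to the detection floor. Six days at an air interface with daily feeding is within the usual working life of supported explants, even without serum. Some epidermal change is likely, but the vehicle samples share the same culture time, and omitting hydrocortisone avoids suppressing the baseline beforehand.

Finally, altered transcription must become altered protein that survives processing. Hyaluronan itself can diffuse away or be lost during fixation, but you are staining its synthase, a membrane protein that formalin holds in place. The enzyme also turns over quickly enough that little of the starting pool should remain to mask six days of suppression.

On your assumptions, I expect betamethasone sections to show clearly weaker staining than vehicle in viable keratinocytes and, probably less conspicuously, dermal fibroblasts. The combination should be intermediate, stronger than steroid alone but below vehicle. Calcipotriol alone will probably be near or somewhat above vehicle, although your assumptions do not fix that arm.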